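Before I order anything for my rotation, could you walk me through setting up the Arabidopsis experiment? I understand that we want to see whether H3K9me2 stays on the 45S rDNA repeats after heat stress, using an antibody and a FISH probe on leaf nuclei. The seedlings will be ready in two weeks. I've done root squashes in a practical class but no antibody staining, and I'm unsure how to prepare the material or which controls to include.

I'd isolate fixed leaf nuclei, stain for H3K9me2, then do FISH. Order mouse anti-H3K9me2 (Abcam ab1220 is widely used), an Alexa Fluor 488 secondary, adhesive slides and DAPI mountant. Ask whether the lab has a 45S clone to label with a red fluorophore, and practise on spare leaves now.

1. Use your lab's heat treatment, or start with 37°C for 24 to 30 hours. Harvest untreated seedlings alongside, in three independent batches.
2. Fix leaves immediately in cold 4% formaldehyde for 20 minutes under vacuum. Avoid the acid fixative used for squashes, which damages histone staining.
3. Rinse, chop finely with a razor in nuclei isolation buffer such as LB01, filter through 30 µm mesh and dry onto slides.
4. Postfix, block in 3% BSA, and apply primary at about 1:200 overnight at 4°C in a humid box. Wash and add secondary for an hour.
5. Fix again for 10 minutes, dehydrate, and denature with probe in 50% formamide, 2× SSC and 10% dextran sulphate at 80°C for three minutes. Hybridise overnight at 37°C, wash at 42°C and mount.

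Include slides without primary, without probe and without FISH, plus the low H3K9me2 mutant suvh4/5/6 if available. Untreated nuclei should show bright chromocentres, some overlapping 45S.

Measure H3K9me2 within the 45S signal in about 50 nuclei per sample at identical settings. Heat decondenses chromocentres, which can mimic loss, so normalise to DAPI or total H3 and confirm changes by ChIP-qPCR.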